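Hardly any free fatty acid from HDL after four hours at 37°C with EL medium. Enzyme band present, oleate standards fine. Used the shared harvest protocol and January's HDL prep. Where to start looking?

Start with the harvest, because EL loses activity easily and inactive enzyme still blots well. Check the shared protocol for serum, which inhibits EL, and for long warm collections or freeze-thaws. Check heparin carryover too: soluble EL can lose most of its activity within an hour at 37°C, and around 1 U/ml heparin can speed that loss. Also confirm that your band is full length, about 68 kDa, rather than the inactive 40 kDa cleavage fragment.

The quickest test is to run your current medium and a fresh harvest against both January's HDL and fresh HDL, with mock medium and time-zero controls. Sample at 30 minutes too, since the later hours may add little. For the harvest, wash the cells, release with about 0.1 U/ml heparin in a small volume of serum-free medium for 30 minutes (longer if the yield is low), chill, and assay that day.

If only fresh enzyme works, change the harvest. If only fresh HDL works, replace January's, since freezing or prolonged storage can damage it. High fatty acid at time zero is another sign of a deteriorated prep.

If neither works, check the reaction. Aim for roughly 1 mM HDL phospholipid and 1% fatty acid-free BSA to accept the products. Spike oleate into the complete mixture too, since clean standards won't reveal interference. Should recovery be good, try a fluorogenic phospholipase A1 substrate. Activity above mock there suggests that you need more concentrated enzyme for HDL, while none sends you back to the cells and construct.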